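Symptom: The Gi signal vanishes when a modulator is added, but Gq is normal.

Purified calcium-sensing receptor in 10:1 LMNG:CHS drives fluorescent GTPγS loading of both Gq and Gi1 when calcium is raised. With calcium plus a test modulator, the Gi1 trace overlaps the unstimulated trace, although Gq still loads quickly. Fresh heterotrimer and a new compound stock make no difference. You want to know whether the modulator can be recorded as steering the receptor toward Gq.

Rerun the comparison in lipid before you record any preference. Detergent can silence coupling to one G protein under one ligand condition, and neither CHS nor a healthy Gq trace rules this out. Replacing reagents leaves the micelle in place.

1. Transfer part of the same receptor batch into bicelles. A starting recipe is 12% DMPC:CHAPSO at 2.8:1.

2. Measure each G protein without stimulation, with raised calcium, with modulator and with both. Titrate to confirm saturation, and run the detergent sample alongside.

3. Use Dunnett's test against the unstimulated wells from the matching environment.

4. Check both pathways in cells expressing the full-length receptor, including the combined treatment.

If bicelles bring Gi1 back, record the loss as dependent on the environment. If Gi stays silent in bicelles and cells, a preference for Gq is supported. If you cannot run lipid samples yet, name the detergent and note that the lack of a bilayer remains an untested explanation. Evidence for this kind of rescue is narrow, so let step 2 decide for your receptor.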